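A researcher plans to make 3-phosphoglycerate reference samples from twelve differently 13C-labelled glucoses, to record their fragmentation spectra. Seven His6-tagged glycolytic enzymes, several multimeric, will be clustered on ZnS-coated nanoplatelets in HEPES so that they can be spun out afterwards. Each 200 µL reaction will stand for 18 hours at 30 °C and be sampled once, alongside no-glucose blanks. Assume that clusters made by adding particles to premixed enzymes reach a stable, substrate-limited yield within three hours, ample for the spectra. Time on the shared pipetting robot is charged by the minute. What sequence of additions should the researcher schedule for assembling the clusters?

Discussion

The quantity to secure is enough labelled 3-phosphoglycerate at 18 hours, for the least robot time. An addition sequence deserves extra minutes only if it changes the amount, labelling or recovery of that product.

First, consider how the clusters form. His6 tags bind the zinc-rich surface quickly, and multimeric enzymes bridge platelets, so enzymes added one at a time could occupy or bury sites before later ones arrive. Some sequences might therefore give better proximity and faster flux than others. That would matter in a rate measurement, but the premixed route already reaches a substrate-limited yield within three hours, one sixth of the incubation. Faster clusters cannot make more product from glucose that has run out.

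Next, consider the remaining fifteen hours. Enzymes may lose activity at 30 °C, but by then their work is done, and the yield is stated to be stable. The labels will not upset this margin, because carbon isotope effects amount to a few percent in rate at most. Aldolase and triose phosphate isomerase do merge the two halves of glucose, so some substrates will give mixtures of labelled forms, but that follows from the pathway whatever the assembly order.

Finally, consider removal and consistency. Spinning out depends on tag binding and cross-linking, and premixing lets all seven enzymes meet the surface together, leaving none to arrive after it is full. Modest differences in cluster size between wells would affect speed, which has ample slack, without changing how the product fragments. The no-glucose blanks will reveal background contributed by the enzymes or particles.

The researcher should therefore schedule one premix of all seven enzymes in HEPES, dispense it to the reaction and blank wells, and add the nanoplatelets last with mixing. After the usual assembly period, cofactors and the appropriate glucose start each reaction. It is very unlikely that stepwise additions or a comparison of sequences would improve these spectra.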